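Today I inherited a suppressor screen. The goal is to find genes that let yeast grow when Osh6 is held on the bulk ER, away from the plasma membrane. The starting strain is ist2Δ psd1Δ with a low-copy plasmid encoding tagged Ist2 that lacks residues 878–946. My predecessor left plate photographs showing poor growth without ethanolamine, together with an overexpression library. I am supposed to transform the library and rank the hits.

Before ranking anything, I need to know why this strain grows poorly. Removing that end of Ist2 doesn't reliably release it into the ER. It tends to mislocalize and look aggregated, whereas supplying another plasma membrane anchor rescues it. The disordered tail apparently needs securing at both ends. I might spend months collecting suppressors of Ist2 loss or misfolding.

Experience varies among labs, and aggregation hasn't been shown biochemically, so I'll first image several transformants against full-length Ist2 and an ER marker. Recurring puncta or faint signal will disqualify this starting strain.

Meanwhile, I'll build replacements carrying only the Osh6-binding segment, 704–761, on an established ER resident, with 23 or 40 residues of spacing from the membrane. That idea is untested and needs a pilot. A usable version must outline the nucleus and recruit Osh6 there, while its binding-site mutant must fail to recruit it.

Then I'll repeat the ethanolamine test and check a phosphatidylserine reporter. The screen makes sense only if properly relocated Osh6 still leaves a growth defect.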